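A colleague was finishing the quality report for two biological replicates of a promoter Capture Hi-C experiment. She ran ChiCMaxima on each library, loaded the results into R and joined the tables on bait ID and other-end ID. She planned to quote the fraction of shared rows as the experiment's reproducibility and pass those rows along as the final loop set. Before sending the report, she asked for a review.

The join will discard many loops that did recur. Each library captures only a sparse sample of ligation products, so a peak's summit can move several fragments between good replicates. Expect under 10% exact agreement from ChiCMaxima. GOTHiC can reach about half, but that does not make its loops better.

She should replace the join with a distance comparison:

1. For every call, find the closest call from the same bait in the other replicate, and record the gap.
2. Plot the gaps and choose a tolerance from their distribution, starting at 20 kb.
3. Retain calls supported within that distance in both libraries.
4. Report exact and tolerant agreement, saying which calls form the denominator.

Agreement may rise to a third or more, though that guide rests on limited evidence and experience elsewhere is mixed. She should check by overlaying quantile-normalized, smoothed bait profiles to see whether offset calls occupy the same peak. Her report should also say that 20 kb matching is too coarse to identify individual enhancers.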